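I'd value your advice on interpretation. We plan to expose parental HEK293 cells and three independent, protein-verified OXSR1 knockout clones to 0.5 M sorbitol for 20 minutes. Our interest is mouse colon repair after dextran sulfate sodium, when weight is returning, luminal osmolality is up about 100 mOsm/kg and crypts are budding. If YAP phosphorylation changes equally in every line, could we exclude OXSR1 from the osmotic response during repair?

Most reviewers would ask about incomplete knockout, but three clones lacking the protein answer that. My concern is that you would test a gene's necessity under much harsher conditions than those in your claim. A component essential for sensing a small disturbance can look dispensable once a large one brings other pathways into action.

Your dose is five times the colon's rise. Identical blots would speak only to severe stress, and could lead you to drop the right kinase. At 0.2 M and above, YAP phosphorylation climbs. At the tissue's equivalent, 0.1 M, it can decline while target expression increases, and that is the response known to require OXSR1.

Because it has not been seen consistently across labs, first look for it in your parental cells using 0, 0.05, 0.1, 0.2 and 0.4 M at fixed density. Then compare genotypes at 0.1 M for 20 minutes. If the mechanism holds, losing OXSR1 should abolish both the decline in phospho-S127 and the induction of CTGF and CYR61, while knocking down the high-dose kinase NLK should leave the decline intact.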